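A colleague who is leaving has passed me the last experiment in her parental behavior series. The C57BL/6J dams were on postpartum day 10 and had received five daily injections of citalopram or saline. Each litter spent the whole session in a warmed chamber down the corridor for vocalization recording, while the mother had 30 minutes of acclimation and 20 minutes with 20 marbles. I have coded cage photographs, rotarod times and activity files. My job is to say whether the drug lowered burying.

My first question with nursing mice is where the pups were. Had they been in the cage, I would expect even saline dams to bury barely one marble, and similar counts in the two groups would tell me nothing about the drug. But the litters were down the corridor throughout, out of earshot, and every mother followed the same timetable. That leaves burying free to rise above the floor, so I can analyze this as a straightforward two-group experiment.

I will count marbles at least two-thirds covered before breaking the code. Then I will plot the counts, make the routine check that controls buried a reasonable number, and estimate the saline mean minus the citalopram mean with a 95% confidence interval. I will compare rotarod times and activity between these same two groups to see whether sedation could explain any drop.

I see no reason to request a rerun. My summary will call the outcome burying during pup separation, since that is the condition under which it was measured.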